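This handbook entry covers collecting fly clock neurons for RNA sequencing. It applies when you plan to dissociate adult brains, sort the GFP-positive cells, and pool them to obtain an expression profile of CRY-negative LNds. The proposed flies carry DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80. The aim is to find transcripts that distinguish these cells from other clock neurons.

1. Count the PDF-positive s-LNvs as part of the labeled population until you have shown otherwise. In stained brains of this genotype they retain GFP, although they are considered CRY-positive, while the fifth s-LNv and the CRY-positive LNd lose it. Their unamplified brightness in a sorter is unsettled, so they could enter your pool.

2. Add Pdf-GAL80 as the first attempt at excluding them, because it clears this driver's GFP from PDF neurons when used alone. Do not substitute an unchecked second Cry-GAL80 copy, whose effect is unproven.

3. Image intact brains of the final genotype before dissociation destroys the anatomy. Co-stain for PDF, and compare with the driver lacking GAL80 at equal, non-saturating settings, so that a missing signal is meaningful.

4. Examine s-LNv cell bodies and dorsal projections for leftover GFP. Confirm labeling of the CRY-negative LNds too, since their persistence is less firmly established.

5. Sort only from a genotype in which the PDF neurons are clear and the intended LNds are labeled.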